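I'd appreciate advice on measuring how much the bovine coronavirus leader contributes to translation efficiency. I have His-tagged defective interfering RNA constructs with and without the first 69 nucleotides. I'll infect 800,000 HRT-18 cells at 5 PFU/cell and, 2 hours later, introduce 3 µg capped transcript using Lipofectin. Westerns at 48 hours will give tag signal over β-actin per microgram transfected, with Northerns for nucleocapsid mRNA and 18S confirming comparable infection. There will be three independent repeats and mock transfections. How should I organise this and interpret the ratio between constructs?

Let's write down what we want, which is protein made per RNA molecule per unit time. Dividing by micrograms transfected works only if both constructs leave similar amounts of RNA in the cells.

Here we are putting defective interfering RNAs into infected cells, where the helper virus can replicate them. The first 69 nucleotides contain replication signals as well as the leader. We therefore expect the intact RNA to be amplified, and potentially packaged and spread, while the deleted RNA replicates poorly and decays. Over 48 hours, that could easily produce a tenfold or greater difference in template, as a rough estimate, swamping a modest translation effect. Actin, 18S and nucleocapsid mRNA could all match perfectly, because none measures our construct.

We should also consider that coronaviruses can transfer the helper's leader onto defective RNAs. Any deleted RNA rescued this way would no longer be leaderless. That may be uncommon with this deletion, but amplification could make rare events count, so late measurements need a check of the 5′ ends.

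As planned, we will probably see much more tag with the leader, but the ratio will combine replication, stability and translation. To isolate translation, let's put both 5′ ends on a nonreplicating reporter, or give both constructs the same replication-disabling 3′ change and verify it. We then match capping and poly(A) tails, transfect infected and uninfected cells, and sample at roughly 4 to 8 hours. Dividing tag signal by intact construct RNA, measured with a construct-specific Northern probe, gives a ratio we can reasonably read as the leader's contribution.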